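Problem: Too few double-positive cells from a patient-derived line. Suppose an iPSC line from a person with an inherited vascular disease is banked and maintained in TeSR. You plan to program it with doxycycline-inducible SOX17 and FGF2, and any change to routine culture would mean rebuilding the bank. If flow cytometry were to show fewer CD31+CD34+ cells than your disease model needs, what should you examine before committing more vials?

Examine the medium used before induction. H9 embryonic cells reach roughly 90% CD31+CD34+ with this programming when maintained in E8, but convert less well out of TeSR. Adjusting only the induction would miss that influence. Whether your patient line behaves like H9 is worth settling before you pay for a new bank.

Divide one culture between E8 and TeSR for about three passages. Induce both at the same density, and stain for CD31 and CD34 together on days 5 and 8. Complete three runs, and judge the media at the day you will harvest.

If both media give poor purity, confirm that SOX17 switches on with at least 500 ng/mL doxycycline for four to five days. Check the day 2 replating, and make sure that 25 ng/mL FGF2 is present from then onward, since cells in either group need it.

If TeSR gives purity as good as E8 does, keep the existing bank. Otherwise, move the line to E8 before induction and rebuild the bank in it.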